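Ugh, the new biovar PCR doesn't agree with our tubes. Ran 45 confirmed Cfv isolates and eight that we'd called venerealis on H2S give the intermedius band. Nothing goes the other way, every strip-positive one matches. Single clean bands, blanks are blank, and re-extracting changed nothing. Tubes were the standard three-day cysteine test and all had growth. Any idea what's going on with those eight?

My best bet is that those eight are slow H2S producers, intermedius isolates that need five days to mark a strip. A three-day reading can miss roughly a fifth of intermedius even with good growth, giving just this one-way disagreement.

Repeat them in fresh cysteine medium with a heavy, standardised inoculum from 48-hour plates, microaerobically at 37 °C. Keep new lead acetate strips just clear of the medium and read at three and five days, noting even faint browning at the tip. Include a known intermedius, a true venerealis and an uninoculated tube, ideally in separate sealed jars so that stray H2S can't darken the strips. Start from single colonies and run the PCR on that same growth, which also covers mixed stocks.

I'd expect most to blacken by day five. If they do while the negative controls stay white, they're intermedius. From then on, treat three-day negatives as pending and check five-day negatives by PCR.

Any that stay white despite good growth and working controls may carry the target without making detectable H2S. Assuming your PCR detects the cysteine transporter deletion, a mutation elsewhere in the transporter or pathway would be invisible to it, and even an intact transporter doesn't guarantee a positive strip. Sequence two or three alongside a concordant isolate of each biovar, and check whether they share a herd, as they could be one clone. Meanwhile, favour the PCR and record them as Cfv, probable biovar intermedius, giving both results and the incubation time.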